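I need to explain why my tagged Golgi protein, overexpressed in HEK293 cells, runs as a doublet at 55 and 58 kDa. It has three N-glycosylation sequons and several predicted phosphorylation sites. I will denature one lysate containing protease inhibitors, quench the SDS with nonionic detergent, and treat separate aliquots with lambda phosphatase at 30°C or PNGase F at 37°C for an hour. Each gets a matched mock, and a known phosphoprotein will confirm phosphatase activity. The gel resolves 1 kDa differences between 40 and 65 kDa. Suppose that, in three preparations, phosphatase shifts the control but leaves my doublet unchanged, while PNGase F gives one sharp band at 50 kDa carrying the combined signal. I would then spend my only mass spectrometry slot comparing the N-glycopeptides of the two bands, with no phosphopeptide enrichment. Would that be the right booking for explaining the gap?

The most informative result is that both bands end up in one place when their N-glycans are removed. If the 3 kDa gap came from a clipped terminus, an alternative start site or an O-linked modification, I would expect two bands to remain after PNGase F, both shifted down. At 50 kDa I am well within the range where my gel resolves 1 kDa, so a surviving gap of that size could not hide in one sharp band.

Could I have lost one form during the hour at 37°C? The product carries the combined signal, which argues against selective degradation or precipitation, and the matched mock covers the incubation itself. Protease inhibitors and the same outcome in three preparations make accidental trimming to one tidy product remote. Each enzyme has its own mock, so the different incubation temperatures do not trouble me.

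The phosphatase result is weaker evidence, because shifting a control protein does not prove that every phosphate on mine was accessible. Denaturation makes protection less likely, though, and my conclusion hardly depends on it. A resistant phosphate on the polypeptide would still be there after PNGase F, and if it caused the gap I should still see a doublet. My protein may well be phosphorylated, and that might even influence its trafficking, but phosphopeptide enrichment would not identify the material that separates these bands.

What remains open is how the glycans differ. With three sequons, the upper band could carry one more chain, which would fit a gap of about 3 kDa. It could also carry the same number of chains processed further in the Golgi, especially if overexpression leaves some protein in the endoplasmic reticulum. Apparent masses cannot settle that, whereas a site-by-site comparison can address both possibilities.

I am confident enough to book the slot for the N-glycopeptides of the two bands, without phosphopeptide enrichment. I will include the unmodified sequon peptides in the analysis, so that an empty site counts as evidence too.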